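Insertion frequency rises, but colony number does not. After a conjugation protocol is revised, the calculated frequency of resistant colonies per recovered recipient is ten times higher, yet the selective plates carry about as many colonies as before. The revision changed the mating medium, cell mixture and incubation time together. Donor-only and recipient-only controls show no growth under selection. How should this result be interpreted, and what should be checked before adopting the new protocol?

The tenfold rise most likely reflects fewer recovered recipients. If the dilutions and fraction plated were the same, you have about the same number of mutants divided by a tenfold smaller denominator. The clean controls argue against background resistance, but do not show that delivery improved.

Check these in order:

1. Compare raw counts, back-calculated to total resistant colonies and total recipients per mating. This also catches dilution errors and crowded plates.
2. Count recipients before and after mating, alongside a donor-free control. Lower input, less growth or more death could each shrink the denominator. Standard RP4-mobilised suicide vectors lack entry exclusion, so excess donors can kill recipients by repeated mating (lethal zygosis). Confirm that the counting plates exclude donors and differ from the selective plates only by the insertion's antibiotic.
3. Run both protocols side by side from the same cultures, in triplicate. If the difference holds, change medium, ratio and time individually.
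4. Map insertions in about 20 colonies per protocol and test for vector backbone. For a library, sequence a pilot pool, because longer matings can produce siblings that inflate colony counts.

Adopt the revision if it gives more independent insertions per mating, or the same number more conveniently. If it simply needs fewer recipients, try scaling it up, since that could be a real gain. If recipients are dying, shorten the mating or reduce the donor excess, and keep the old protocol meanwhile. With RP4 donors, expressing the exclusion gene trbK from the transposon can also protect recipients. The benefit depends on the host, so compare survival and yield with and without it.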